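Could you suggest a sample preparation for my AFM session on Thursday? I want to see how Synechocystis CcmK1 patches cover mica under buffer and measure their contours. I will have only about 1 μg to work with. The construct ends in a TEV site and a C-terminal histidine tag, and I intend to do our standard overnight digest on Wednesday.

Skip Wednesday's digest. The tag helps CcmK1 grip mica, and cleaved protein needs magnesium plus some eight times as much material, leaving you about two attempts.

Apply 50–100 ng of tagged protein in 2 μL of 10 mM phosphate, 300 mM NaCl, pH 6.5, with no magnesium. Wait 15–30 minutes and scan without fixative.

Expect a mosaic of shallow dishes, whereas digested protein would give flat sheets. Which reflects the natural shell remains open, so go ahead with the intact construct and label the contours as those of tagged CcmK1 on mica.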